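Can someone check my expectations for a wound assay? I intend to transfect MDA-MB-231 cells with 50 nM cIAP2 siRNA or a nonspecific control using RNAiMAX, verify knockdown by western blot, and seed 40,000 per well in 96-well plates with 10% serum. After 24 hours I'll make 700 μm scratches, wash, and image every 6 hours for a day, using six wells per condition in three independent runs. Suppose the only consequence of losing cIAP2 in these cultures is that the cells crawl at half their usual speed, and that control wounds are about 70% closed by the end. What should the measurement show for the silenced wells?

Closing 70% of a 700 µm wound means covering 490 µm, so each control edge advances about 245 µm in 24 hours, or roughly 10 µm per hour. At half that speed, each silenced edge advances about 120 µm, and the gap narrows by about 245 µm.

Because cIAP2 is an apoptosis inhibitor, it is natural to wonder whether silencing it would also thin the monolayer and delay closure. That would require extra death or slower division, and you have specified that crawling speed is the only thing that changes. Both groups also receive the same transfection treatment and are seeded at the same density, so cell loss adds nothing to this prediction.

The cells will divide in 10% serum, but at the same rate in both groups. MDA-MB-231 cells take roughly a day or more to double and fill a scratch mainly by crawling into it, so growth should at most soften the difference a little. The control wounds also remain open at the last image, so there is no ceiling to hide the effect.

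With approximately steady movement, expect silenced wells to be about 9%, 18% and 26% closed at 6, 12 and 18 hours, against 18%, 35% and 53% for controls. At 24 hours, they should be roughly 35% closed, perhaps slightly more, leaving a gap of about 450 µm compared with 210 µm in the controls.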